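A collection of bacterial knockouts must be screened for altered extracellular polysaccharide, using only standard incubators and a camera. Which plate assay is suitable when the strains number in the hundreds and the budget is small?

Use Congo red agar. A good starting recipe is salt-free LB with 40 µg/mL Congo red and 20 µg/mL Coomassie brilliant blue, added after autoclaving. Keep the salt if your organism needs it.

Spot overnight cultures from 96-well plates in duplicate, with the parent and, ideally, a known negative on every plate. Incubate at 25 to 30°C and photograph daily for two to four days under fixed lighting. Pale, smooth colonies suggest less matrix and dark, wrinkled ones suggest more, which you can score in Fiji for free.

Retest hits individually, because the dye also binds amyloids such as curli and misses some polysaccharides. It can inhibit envelope mutants too, so for hits that grow thinly, compare colony counts with and without dye and check staining with trypan blue. If your organism mainly makes capsule or slime, score mucoidy on sugar-rich agar instead.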